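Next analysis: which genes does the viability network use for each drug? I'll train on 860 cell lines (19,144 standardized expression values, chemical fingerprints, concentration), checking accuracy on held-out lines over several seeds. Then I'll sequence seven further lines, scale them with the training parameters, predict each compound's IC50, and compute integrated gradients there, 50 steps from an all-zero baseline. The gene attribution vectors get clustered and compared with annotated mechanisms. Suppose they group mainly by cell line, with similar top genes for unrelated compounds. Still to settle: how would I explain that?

I start from the formula: each attribution is the gene's distance from baseline multiplied by its average gradient along the path. Zero here is the training mean, so that distance is the gene's z-score, which is identical for every drug in a given line. A gene at z = 5 outranks one at 0.5 unless its gradient is at least ten times smaller. Drug differences enter only through the gradients, which probably share a large general viability component too.

I also can't assume that training-set scaling cancels differences in sequencing and processing. Those offsets become large z-scores, especially for genes that barely varied in training. This could produce the same top genes across all seven lines, although it explains separation between lines less well. Held-out accuracy tests neither issue.

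So I would explain the clustering mainly as a consequence of the shared expression multiplier and baseline. It doesn't establish a common mechanism or show that the network ignores drug identity. I would compare attribution magnitudes with absolute z-scores and repeat the analysis with randomised weights, expecting the grouping to persist. Then I would hold fingerprint and concentration fixed along the path, standardise each gene's attributions across drugs within each line, and recluster before comparing mechanisms.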